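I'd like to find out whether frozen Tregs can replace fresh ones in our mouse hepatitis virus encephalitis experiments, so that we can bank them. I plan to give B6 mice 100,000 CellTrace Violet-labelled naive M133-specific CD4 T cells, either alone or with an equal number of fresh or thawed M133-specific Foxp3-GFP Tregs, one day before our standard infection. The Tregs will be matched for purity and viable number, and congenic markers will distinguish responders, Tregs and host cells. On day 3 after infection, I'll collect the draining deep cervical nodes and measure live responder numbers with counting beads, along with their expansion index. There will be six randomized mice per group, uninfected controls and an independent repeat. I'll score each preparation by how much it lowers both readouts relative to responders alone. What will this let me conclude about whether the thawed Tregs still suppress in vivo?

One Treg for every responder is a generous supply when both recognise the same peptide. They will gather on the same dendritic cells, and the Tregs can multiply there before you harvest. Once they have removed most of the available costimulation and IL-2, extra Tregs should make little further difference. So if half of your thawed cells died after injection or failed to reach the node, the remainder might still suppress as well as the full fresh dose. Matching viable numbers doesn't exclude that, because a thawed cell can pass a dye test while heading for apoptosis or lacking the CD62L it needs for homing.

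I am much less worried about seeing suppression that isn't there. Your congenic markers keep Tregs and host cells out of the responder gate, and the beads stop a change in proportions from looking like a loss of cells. The greater danger is missing suppression that is there. Which responders will still be in the node when you collect it? Activated cells leave after several divisions, so your controls may already be exporting their most divided cells. If Tregs delay that exit, their nodes could contain more responders with greater dye dilution, even though the mouse has made fewer overall. Your two readouts share this bias, and the score could rank the better preparation as the worse one.

As planned, then, the experiment can't settle whether thawed Tregs suppress. I would sample each group on days 3, 4 and 5, counting responders and comparing dye profiles in the spleen and brain as well as the draining nodes. Accumulation in the node with a deficit elsewhere would suggest retention, while reduced division and persistently lower spleen and brain counts would support suppression. If thawed cells track fresh ones in that pattern, you can use them at this one to one dose, without assuming equal potency at lower doses.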